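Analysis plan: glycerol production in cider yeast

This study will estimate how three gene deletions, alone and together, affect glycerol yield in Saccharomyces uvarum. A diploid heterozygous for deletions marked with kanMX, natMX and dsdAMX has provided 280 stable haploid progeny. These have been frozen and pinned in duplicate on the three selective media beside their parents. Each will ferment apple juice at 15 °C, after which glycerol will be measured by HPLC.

Genotype source. The dsdAMX locus will be determined molecularly in all 280 progeny before any model is fitted. D-serine scoring can produce many more errors than antibiotic scoring, and the existing safeguards cannot exclude them. Duplicate pins reproduce the same bias, parents represent only two backgrounds, and errors in opposing directions leave segregation looking normal. For balanced alleles, random symmetric misclassification at rate e scales the locus's effect and interactions by about 1 − 2e. A rate of 15% would thus remove nearly a third. Errors related to vigor could also generate spurious interactions.

Assay. Colony PCR will use the stocks that inoculate the fermentations. Each reaction will contain a primer flanking the locus, one within the cassette and one within the native gene, so that product length identifies the allele. Every run will include both parents and a no-template control. Reactions without a product will be repeated. Strains with both products will be restreaked and tested for ploidy.

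Other loci. The kanMX and natMX plate scores will be audited by PCR in about 30 strains covering all genotype classes. A confirmed error will trigger complete typing of that locus. Finding none among n strains gives a 95% upper limit of approximately 3/n. If expression or sequence data become available, deleted genes will be checked for background signal only.

Reconciliation. Plate and PCR results will be cross-tabulated by direction of disagreement, plate and background genotype. Discordant strains will be retested from single colonies. Because the evidence for this weakness is narrow and its cause uncertain, we will report our own discordance rate. Later crosses may rely on plates only if agreement is shown across these genotypes on our medium.

Modeling. Plate, molecular and final calls will be stored separately, with unresolved genotypes coded as missing. After segregation is rechecked, glycerol yield will be regressed on the final genotypes and their interactions.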